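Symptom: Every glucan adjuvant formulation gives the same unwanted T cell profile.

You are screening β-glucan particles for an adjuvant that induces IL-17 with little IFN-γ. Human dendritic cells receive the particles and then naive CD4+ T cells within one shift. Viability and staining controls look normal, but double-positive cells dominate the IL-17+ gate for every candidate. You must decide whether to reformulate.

Likely cause: T cells arrived before the dendritic cells could activate TGF-β, which curbs IFN-γ but appears many hours after dectin-1 engagement. Reformulating now could discard good candidates.

Remedy: Prime one donor's cells for both 3 h and 48 h before adding T cells, and repeat across donors. Include short-primed co-cultures containing 20 ng/ml active TGF-β1. Divide double positives by all IL-17+ cells. If waiting and supplementation each turn that majority into a minority, rescreen with long priming. Timing is not established for your particles, so confirm it with TGF-β reporter cells.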